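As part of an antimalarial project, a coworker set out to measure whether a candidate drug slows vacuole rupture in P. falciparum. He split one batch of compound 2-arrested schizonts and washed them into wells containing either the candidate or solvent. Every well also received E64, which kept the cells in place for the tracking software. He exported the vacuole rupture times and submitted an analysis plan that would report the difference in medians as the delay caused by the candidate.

This design measures what the candidate adds to an already slowed process. E64 alone can make vacuole rupture take around twice as long and widen its spread. If the candidate acts through the same proteases, its effect could largely disappear, even though every well received equal E64.

The main comparison should be candidate against solvent with no E64. After a matched 4–6 hours in 1 µM compound 2, wash the cells into their treatments at 37°C and count time from washout. Start imaging at the same point, no later than about 4.5 minutes. Pilot for about half an hour, extending if treated cells are still rupturing. Score the sudden DIC contrast loss manually if tracking fails. Retain ruptures that precede imaging as upper bounds, and state what fraction never ruptures.

Keep E64 wells as a separate arm for examining cysteine protease dependence. Labs disagree about the slowing, and support for masking is limited, so test on independent days whether the candidate-minus-solvent difference changes when E64 is present.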